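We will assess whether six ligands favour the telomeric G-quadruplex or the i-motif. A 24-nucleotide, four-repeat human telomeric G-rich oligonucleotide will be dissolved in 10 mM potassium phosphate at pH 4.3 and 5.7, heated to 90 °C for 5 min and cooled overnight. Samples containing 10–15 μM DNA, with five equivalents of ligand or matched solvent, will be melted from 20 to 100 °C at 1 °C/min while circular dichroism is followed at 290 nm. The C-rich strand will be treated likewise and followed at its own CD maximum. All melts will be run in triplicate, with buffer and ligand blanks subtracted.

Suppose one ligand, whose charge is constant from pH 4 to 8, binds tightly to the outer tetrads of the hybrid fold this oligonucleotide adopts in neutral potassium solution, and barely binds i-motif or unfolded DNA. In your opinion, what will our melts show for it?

The prediction depends on whether the hybrid fold survives in the acidic buffers. Its core is held together by guanine hydrogen bonds, stacking and coordinated potassium. Guanine N7 has a pKa of roughly 2–2.5 and is hydrogen bonded within the tetrads, so protonation is negligible even at pH 4.3. The G-rich repeats contain no cytosines to form competing protonated pairs. Adenine, with a pKa of roughly 3.5–4, may be partly protonated at pH 4.3, altering the loops and caps. This could modestly change affinity or melting temperature, but abolishing tight binding would require losing access to both outer tetrads, which is unlikely. About 10 mM potassium is enough to fold this sequence, and the ligand's own charge is unchanged.

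A second concern is whether the transition stays measurable. The free quadruplex should melt at roughly 50–60 °C, leaving ample room for stabilisation. With 50–75 μM ligand, a tight binder will occupy the tetrads and retain a free excess. Very strong stabilisation could truncate the upper baseline, and induced CD or a ligand-driven change of fold could alter the amplitude at 290 nm, but neither would be likely to conceal the shift. Spectra taken before heating would reveal any such change.

The melts should therefore show clear quadruplex stabilisation at both pH 4.3 and 5.7, with the loss of 290 nm ellipticity moving to higher temperature by perhaps 10–25 °C as a rough estimate. The two shifts should be broadly similar. The i-motif will itself be considerably more stable at pH 4.3 than at 5.7, but at either pH its melting temperature should change little relative to the matched solvent control. The experiment should correctly identify this ligand as favouring the G-quadruplex.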